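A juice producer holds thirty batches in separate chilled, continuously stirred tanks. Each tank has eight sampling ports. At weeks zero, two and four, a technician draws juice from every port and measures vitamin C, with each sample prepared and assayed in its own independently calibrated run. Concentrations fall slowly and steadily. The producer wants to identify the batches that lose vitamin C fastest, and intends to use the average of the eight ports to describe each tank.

Each reading arises as the true concentration at a port plus an assay error. On a scale of percent of starting concentration, write the reading for tank i and port j as y(i,j,t) = a(i) + b(i,j)t + e(i,j,t). Let the true slopes b have variance S across tanks, and let the errors have variance E.

First, fit a line to one port's readings. Its slope has error variance E/T, where T is the sum of squared deviations of the sampling times from their mean. Here T = 4 + 0 + 4 = 8.

Second, express reliability as the true share of the observed slope variance. For one port, this is S/(S + E/8).

Third, consider what averaging does to S. When parts of a system change at their own rates, averaging removes some true variance. This happens with cortical thickness in healthy adults, where true variance and error shrink by similar proportions and the overall mean gains little over a typical region. These tanks are stirred, however, so all eight ports sample the same liquid. Thus b(i,j) = b(i), and the average retains all of S.

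Fourth, consider what averaging does to E. Separate preparation and calibration make it reasonable to treat the errors as independent, so the average has error variance E/8.

Fifth, substitute these components. The reliability of the averaged slope is S/(S + E/64). The ratio of true variance to error variance is eight times that of a single port, so the producer's plan is right.

Average the eight readings at each visit, regress those averages on time for each tank, and rank the slopes. With these equally spaced visits, the slope is simply the week-four average minus the week-zero average, divided by four. There is no need to search for a port that might outperform the average.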